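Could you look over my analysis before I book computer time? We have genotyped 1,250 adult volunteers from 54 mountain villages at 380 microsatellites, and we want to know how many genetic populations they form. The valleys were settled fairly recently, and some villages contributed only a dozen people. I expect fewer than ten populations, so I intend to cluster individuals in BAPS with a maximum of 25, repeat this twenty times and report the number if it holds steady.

A steady number could still be too low. The maximum also controls how finely the sample is split when the search begins, and at 25, subtly distinct villages may stay hidden in larger clusters in all twenty runs.

Begin by clustering whole villages, using about ten runs with a maximum of 30. Save the best log marginal likelihood. That solution is one possible arrangement of your volunteers, so an individual search with the same people, markers and model has demonstrably fallen short if it scores lower.

Next, run replicated individual searches at maxima of 100, 300, 500 and upward. Stop when the score has reached the village score and no longer rises. No required maximum is well established, but book enough time for several hundred. If your software accepts a starting partition, try the village solution too.

Take the top-scoring result, see whether the two approaches place people together in the same way, and check that small clusters are not simply families. Report every maximum and both scores, without claiming a proven optimum.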